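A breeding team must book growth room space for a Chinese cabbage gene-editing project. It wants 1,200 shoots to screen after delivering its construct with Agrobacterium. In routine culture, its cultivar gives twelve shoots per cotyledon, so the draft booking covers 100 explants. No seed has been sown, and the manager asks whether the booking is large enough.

Infection roughly halves regeneration, so routine counts overstate yield.

1. How many explants are needed? Divide the target by shoots per infected explant. Provisionally, 1,200 divided by six gives 200.
2. What could reduce that number? Germinating donors on 50 µM tenoxicam may add about a third more shoots, though not necessarily more edits. Dosing during co-cultivation or shoot induction brings no gain. Also test higher NAA at constant cytokinin on infected explants, whose optimum shifts upward.
3. When should the team book? Evidence is sparse, so it should first measure yield in an inoculated pilot with solvent controls.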